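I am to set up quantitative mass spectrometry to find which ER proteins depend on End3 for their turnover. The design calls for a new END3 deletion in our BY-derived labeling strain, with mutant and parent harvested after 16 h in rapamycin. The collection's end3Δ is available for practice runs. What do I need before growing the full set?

I need survival counts, because a lysate won't reveal that its cells were dead. Fresh end3Δ is too damaged to assay after overnight rapamycin. Practice with the healthier collection strain could mislead me, though that contrast is qualitative and rests on one stock. I'll count dead cells in two new knockouts at 3 and 16 h. If they live, proteomics proceeds. Otherwise I'll deplete End3 and Pan1 with degrons (250 μM IAA, 90 min), add rapamycin, and settle for an early readout, Atg40-Atg11 colocalization at 3 h against vehicle.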